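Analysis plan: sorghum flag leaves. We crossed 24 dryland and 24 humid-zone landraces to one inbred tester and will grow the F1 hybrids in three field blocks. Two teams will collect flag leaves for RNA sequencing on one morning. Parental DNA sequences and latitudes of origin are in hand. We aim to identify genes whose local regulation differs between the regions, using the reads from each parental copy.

**Collection.** Dryland and humid-zone hybrids will be planted in adjacent pairs within randomised blocks. Each team will collect pair by pair, recording order, time, team and position. This is our most important safeguard. Two alleles can respond differently to light, temperature or the clock, so one morning's collection may shift ratios at more genes than differ between regions. Working quickly, matching stages and randomising libraries cannot replace interleaving.

**Counting.** We will call SNPs from parental DNA, phase them against the tester, and discard reads that map differently after allele swapping. Within each sample, retained SNPs must show both alleles, at least ten reads and an absolute log2 ratio below two, which sacrifices extreme true imbalance. Each assignable read will count once per gene.

**Overlap.** We will plot region against actual collection order. If the regions do not overlap, we will report their differences as confounded and collect again, even if neither shows an internal trend.

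**Model.** Given overlap, each gene will be fitted with precision weights:

log2(landrace count/tester count) = region + block + team + latitude + cubic polynomial of order within team.

We will simplify the curve if many samples are lost.

**Reporting.** Evidence on the size of order effects across crops is thin, so we will report the number of genes responding to order beside the number differing by region. Regional effects will appear with and without adjustment. Under a linear trend, the unadjusted bias is the slope multiplied by the gap between the regions' mean collection times.

**Checks and scope.** Each sample's log ratios should be roughly symmetric around zero, variation should exceed counting noise, and siblings should agree best where they share haplotypes. These checks validate only the counting. Surviving differences will support cis-regulatory divergence in flag leaves under these conditions, while drought adaptation would require further evidence.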